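A hasty observer of inflamed mouse skin would call every late-arriving cell with macrophage markers a macrophage. Yet cells carrying the neutrophil marker Ly6G can show those same features, despite probably having a different origin. Pooling them gives macrophages credit for other cells' functions.

Similarly, the antibody CC1 identifies oligodendrocytes, which insulate nerve fibres, in healthy spinal cord. Soon after injury it can also label neurons, for unknown reasons. In both cases, an identifier is used beyond the conditions that justified it.

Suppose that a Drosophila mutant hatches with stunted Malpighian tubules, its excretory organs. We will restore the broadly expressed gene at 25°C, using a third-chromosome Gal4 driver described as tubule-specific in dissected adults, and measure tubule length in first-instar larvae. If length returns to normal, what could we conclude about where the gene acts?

Here too, the identifier was validated in one state and is trusted in another.

| Part | Skin | Cord | Fly |
|---|---|---|---|
| Identifier | Macrophage markers | CC1 | Driver |
| New state | Inflammation | Injury | Embryogenesis |
| Also selected | Ly6G-positive cells | Neurons | Possibly other tissues |

Any error would favour action within the tubule. This driver is only under suspicion, but the C. elegans excretory promoters pgp-12 and glt-3 are known to drive reporters in other embryonic tissues. As with pgp-12 rescue of worm hatchlings, the result would be compatible with autonomy without demonstrating it.

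Cross the driver to a reporter and examine whole embryos at every stage up to scoring. If other tissues are labelled, repeat the rescue with a cleaner driver, as T28H11.8 allows in worms. Claim autonomy only with a verified driver, tubule-specific depletion or mosaic analysis.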